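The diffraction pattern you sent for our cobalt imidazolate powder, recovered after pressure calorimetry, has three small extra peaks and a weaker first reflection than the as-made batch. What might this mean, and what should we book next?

Most likely, part of the powder converted to a second, probably denser, framework phase that survived pressure release. Was the pressure medium a gas? Nitrogen can enter zinc ZIF-4 and partly convert it far below its usual recrystallisation temperature, though cobalt may differ. The extra peaks are the better evidence, since the first reflection also weakens with pore filling or changes in preferred orientation. The other candidates are trapped guests distorting the framework and contamination from the cell.

Before booking, compare the new peaks with simulated patterns for known cobalt imidazolate polymorphs, including the dense zni and coi forms, and for your crucible and seal materials. Include imidazole and cobalt hydroxide if moisture could have entered. Then I would book these in order:

1. Get longer diffraction scans of both batches in spinning capillaries, without grinding. Use molybdenum radiation or fluorescence suppression, because cobalt fluoresces with copper. Unshifted parent peaks favour a second phase, while shifts or splitting suggest distortion. Refine the phase fractions before normalising any heats.
2. Run ambient-pressure DSC on both before combining their data. Scan widely, since retained gas can shift and weaken a transition.
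3. Run TGA on about 5 mg of each under nitrogen. Extra early mass loss points to guests.
4. Evacuate a portion overnight at your usual activation temperature and rescan it. Recovery means guests or a reversible transformation, so reactivation should suffice. Persistent peaks suggest lasting conversion or contamination.

Request synchrotron time only if the peaks remain unassigned. Meanwhile, keep some recovered powder untouched, use fresh material for calorimetry, and check whether your first pressure cycle shows an event absent from later ones.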